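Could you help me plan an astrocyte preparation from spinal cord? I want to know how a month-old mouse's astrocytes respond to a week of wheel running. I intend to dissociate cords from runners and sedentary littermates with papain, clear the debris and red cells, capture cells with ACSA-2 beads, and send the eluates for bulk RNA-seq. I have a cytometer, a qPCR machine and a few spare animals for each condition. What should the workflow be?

Use the spare animals to find out what your eluate contains. In juvenile mouse forebrain, ACSA-2 selection can leave around a third of cells positive for the oligodendroglial marker O4, for reasons that are unknown. The evidence is thin and comes from cortex and striatum, so this is a risk in cord and needs testing. If runners and controls carried over different amounts, you could mistake that for an astrocyte response to exercise.

Prepare your normal eluate from both conditions. Stain it for ACSA-2 and O4, with a viability dye and a cell-permeant nuclear dye, and score O4 on live single cells that have a nucleus. If such cells are rare in both conditions, your protocol can stay. If the signal lies mostly on fragments or doublets, work on the cleanup and stain again. If intact positive cells are frequent, or the conditions differ, use this sequence.

1. Dissociate the cord, remove debris and red cells, and block Fc receptors.
2. Add anti-O4 MicroBeads (Miltenyi 130-094-543) as the datasheet directs. Apply the cells to a magnetic column and save what runs through.
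3. Label that fraction with ACSA-2 MicroBeads (130-097-678) and recover the bound cells. Two MS column passes are workable.
4. Incubate an aliquot with ACSA-2-APC and O4-PE, each at 1:75, for 15 minutes at 4 °C. Add DAPI and read purity on the cytometer.

In forebrain, this takes out most of the O4 signal, though myelin transcripts can remain and the effect on gene expression is not established. Test it in cord by processing one suspension with and without step 2. Count the astrocytes recovered, and measure Mag relative to Aldh1l1 by qPCR, since bound beads could mask O4 staining.

If Mag drops and you retain enough astrocytes, prepare every runner and control this way. If either check fails, change to a fluorescence sort that excludes O4-positive cells.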